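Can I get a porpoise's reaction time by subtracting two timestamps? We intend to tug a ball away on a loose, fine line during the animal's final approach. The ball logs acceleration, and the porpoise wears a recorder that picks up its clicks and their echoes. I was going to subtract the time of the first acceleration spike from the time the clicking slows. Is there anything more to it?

Yes, because the spike need not be the animal's first cue. With this sort of tether it can precede the reversal in echo range by about 100 ms, enough to double a fast latency. That figure rests on little evidence, so measure your own gap over 10–20 pulls. It might reflect tightening and spin that the porpoise misses, or detectable movement while the ball picks up speed. Timing only from the reversal could therefore understate the latency.

Put both loggers on one clock. Filter the sound to 100–250 kHz, take its Hilbert envelope and stack the segments, aligned on each click. Pulls that outrun the animal draw a V in this echogram. Mark the spike, the first departure of echo range or level from trend, and the tip of the V.

If the gap is large, try a few trials that merely take up slack. More responses to these than to no-pull trials mean you should remove that cue or quote a range. In your results, give the delay to click slowing from all three marks.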